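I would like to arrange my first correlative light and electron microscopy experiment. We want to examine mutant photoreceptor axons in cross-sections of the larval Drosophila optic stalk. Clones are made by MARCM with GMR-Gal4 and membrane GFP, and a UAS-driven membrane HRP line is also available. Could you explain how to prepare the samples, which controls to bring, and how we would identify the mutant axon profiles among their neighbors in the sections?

I'd cross the membrane HRP into your MARCM genotype, off the Gal80 chromosome. GFP selects the specimens, and HRP outlines mutant axons with electron-dense DAB product. Pilot these conditions with your EM facility:

1. Dissect wandering larvae, keeping disc, stalk and brain connected. Quickly image GFP, choosing modest clones with cell bodies in the disc.

2. Fix in 2% paraformaldehyde and 1% glutaraldehyde in 0.1 M cacodylate for 30 to 60 minutes, then rinse. Avoid detergent, which damages membranes, and azide, which inhibits HRP.

3. Preincubate in 0.5 mg/ml DAB for 30 minutes, add hydrogen peroxide to 0.003% to 0.01%, and watch for browning. If staining is weak, shorten fixation or try nickel enhancement.

4. Refix in 2% glutaraldehyde, postfix in 1% osmium for an hour, dehydrate and flat-embed in epoxy. Handle fixatives and DAB in a hood.

5. Cut 70 nm transverse sections, viewing some without poststaining, which can mask the label.

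Bring identically processed wild-type HRP clones for comparison, larvae lacking HRP for background, and GMR-driven HRP without Gal80 as a positive control. Bolwig's nerve, the larval optic nerve, also runs through the stalk and expresses GFP despite Tub-Gal80, so it will probably carry HRP and look mutant. Check this in clone-free larvae of the full genotype (unshocked, if using hs-FLP).

Montage the stalk and exclude that nerve, a bundle of about twelve axons, using your GFP images as a guide. Then look for completely outlined profiles across consecutive sections, since wild-type neighbors can appear stained along a shared face. Compare fascicles of similar age, as mature ones contain eight axons and younger ones may have fewer.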